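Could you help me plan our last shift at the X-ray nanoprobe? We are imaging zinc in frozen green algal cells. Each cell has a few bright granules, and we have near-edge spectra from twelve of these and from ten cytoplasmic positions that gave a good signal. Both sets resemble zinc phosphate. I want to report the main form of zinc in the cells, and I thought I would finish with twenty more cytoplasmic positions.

Spend the shift on bulk XANES of a frozen pellet from the same culture, using a broad beam. Cytoplasmic positions that give good spectra may themselves be zinc-enriched, so their resemblance to granules cannot tell you about the dilute zinc, which could be most of it. Twenty similar positions would share that bias. Compare granules with the pellet, using identical standards and energy calibration. If they match, your assignment holds. If they differ, suspect a missed pool or a preparation artifact. Base the whole-cell claim on the pellet, and never let it thaw.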